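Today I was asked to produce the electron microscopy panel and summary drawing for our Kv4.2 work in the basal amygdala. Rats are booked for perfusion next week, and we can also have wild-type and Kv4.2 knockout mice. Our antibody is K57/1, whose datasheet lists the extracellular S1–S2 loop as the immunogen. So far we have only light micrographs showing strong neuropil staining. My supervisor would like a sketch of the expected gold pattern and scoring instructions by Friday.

The datasheet would have me drawing gold outside the cell, but observations with the same antibody in similarly fixed tissue take priority. In aldehyde-fixed rodent amygdala, K57/1 labels the cytoplasmic side. My sketch will therefore show particles lining the inside of extrasynaptic membranes on somata, dendrites and spines. Instructions to score only outer particles would throw away most of the real labeling.

The evidence is qualitative and narrow, so I should check it in our hands.

First I need a permeabilized pilot. I will fix with 4% formaldehyde, 0.05% glutaraldehyde and picric acid, cryoprotect in sucrose, and freeze-thaw before silver-enhanced immunogold labeling.

Next I will pick cleanly cross-sectioned membranes and record particles on both sides. Adjacent sections will get an antibody against the intracellular C-terminus, so that I can compare side and distribution.

Someone will suggest that large silver grains or oblique cuts put the particles inside. Those cannot explain agreement across methods, so I will add peroxidase labeling, expecting product within dendrites. If we can make SDS-digested replicas, I will inspect both faces, expecting gold on the protoplasmic one.

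For specificity, the knockout and wild-type mice must go through identical processing, ideally with an independent marker so that I can recognize the same cell types. I will accept the inner labeling if it vanishes in the knockout and matches the C-terminal pattern.

Only then will I finalize the scoring instructions around the observed side. Any later double labeling with a marker on the opposite face will need matched complementary replicas.

The drawing gets one symbol for the predicted epitope and another for the observed gold. Its legend should say that the reason for the difference is unknown. A knockout cannot tell me which epitope is bound, and nothing here justifies redrawing the native channel or predicting binding to live neurons.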